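To measure how well people hear changes in pitch, researchers play a brief glide and ask whether it went up or down. Yet listeners tend to answer "up" to anything high, even a fall. The general hazard is that a tally intended for one quality also collects another, and whatever is rich in the second gets credit for the first.

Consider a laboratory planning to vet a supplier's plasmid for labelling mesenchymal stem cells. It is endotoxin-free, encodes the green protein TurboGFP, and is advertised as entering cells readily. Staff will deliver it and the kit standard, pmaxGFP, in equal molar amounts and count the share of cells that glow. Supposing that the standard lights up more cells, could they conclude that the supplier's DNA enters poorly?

This tally also collects two things. DNA entry corresponds to the glide's direction, and brightness to its height: a cell is counted only if it outshines the natural background glow. The standard's protein gives brighter cells, so the supplier could be blamed for DNA that arrived perfectly well.

Even closely related green proteins aren't interchangeable. Putting TurboGFP in place of the standard's reporter lowers the share scored positive, perhaps because the original forms stable clumps. The laboratory should put the identical reporter, with the same translation start, into both plasmids and compare them side by side on several days. Before blaming any remaining gap on entry, it should measure uptake itself, for example by quantitative PCR for plasmid in isolated nuclei.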